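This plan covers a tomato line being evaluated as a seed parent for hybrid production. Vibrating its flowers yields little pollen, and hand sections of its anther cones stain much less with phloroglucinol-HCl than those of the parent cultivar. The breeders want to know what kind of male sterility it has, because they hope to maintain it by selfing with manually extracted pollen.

The usual first interpretation would be that underlignified anthers are holding good pollen inside. We will not adopt this even provisionally. The reagent responds mainly to coniferaldehyde residues, so a wall can lose its colour reaction yet remain lignified and open, while pollen abortion accounts for the poor yield. Evidence for this is limited and comes from Arabidopsis, so we will examine tomato directly.

The deciding comparison will use at least three plants each of the line and its parent. We will stain sections with toluidine blue from late bud to full bloom, timing opening against the parent, and apply Alexander stain to anthers with their contents still in place.

If opening fails or lags and purple grains remain inside, we will record a dehiscence defect and test extracted pollen for germination. If opening is normal and grains are green and collapsed, we will record pollen abortion and warn that extraction will recover little usable pollen.

Wall autofluorescence, imaged at matched settings with 405 nm excitation and 420–530 nm collection, will be reported separately. Pollination with the parent cultivar will check female fertility.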